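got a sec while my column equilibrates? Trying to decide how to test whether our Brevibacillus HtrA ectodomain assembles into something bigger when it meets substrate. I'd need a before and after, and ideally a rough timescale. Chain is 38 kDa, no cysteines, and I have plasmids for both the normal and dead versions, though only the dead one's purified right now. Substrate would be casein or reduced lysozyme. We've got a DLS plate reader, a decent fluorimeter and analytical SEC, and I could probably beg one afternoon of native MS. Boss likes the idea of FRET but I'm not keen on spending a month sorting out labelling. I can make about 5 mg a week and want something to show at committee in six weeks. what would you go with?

I'd use analytical SEC for the before and after, and DLS for the timescale. Skip FRET, since labelling takes time and subunit exchange muddies the signal.

Take your "before" from wild type, which in a Gram-positive ectodomain could well be a monomer. The dead version won't eat the substrate, but it can arrive already assembled, through copurified cargo or possibly the mutation itself, so stripping alone won't make it a safe substitute.

- This week, prep wild type, check it's intact and cleaves casein, and compare both by SEC and an overloaded gel. If the dead one runs larger or carries passengers, wash it on the resin with 8 M urea (assuming a His tag), refold and recheck. Use it below only if it matches. Otherwise use wild type, injecting straight after mixing.
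- In weeks two and three, inject 100 µL of 25 µM HtrA (about 0.1 mg) alone and with 0.5, 1 and 2 equivalents of beta-casein, plus casein alone. Casein can form micelles, but reduced lysozyme precipitates, which is worse for DLS.
- In week four, add casein to spun samples in the DLS plate and read every 15 to 30 seconds, with the same controls. If it's over by the first read, report that upper limit, or follow right-angle scattering in the fluorimeter with both wavelengths at 400 nm.
- In week five, see whether wild type assembles and then shrinks as casein disappears on a gel. If only the dead version assembles, report that as mutant-associated. Use the native MS afternoon for stoichiometry, testing stability in 200 mM ammonium acetate beforehand.

That leaves a week for repeats and slides.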